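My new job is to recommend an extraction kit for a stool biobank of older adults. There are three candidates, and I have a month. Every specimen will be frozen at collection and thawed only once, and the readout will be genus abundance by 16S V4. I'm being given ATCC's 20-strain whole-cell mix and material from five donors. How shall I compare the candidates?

Overgrowth during storage is the first thing colleagues will ask about, but immediate freezing covers that.

I'm less comfortable having just one yardstick. If it is off, all the methods inherit its error, and the apparent winner may merely be wrong in a convenient direction.

Mine can be well off, with *Bacillus* topping 30% against a nominal 6% under protocols that behave well elsewhere. There's no established explanation. Scoring by closeness to the label could make me discard the best stool kit.

I need to distinguish a product's quirk from a kit's fault, so I'll order Zymo's eight-bacterium cell mock as well. Both go through each kit in duplicate, beside blanks and unpooled donor splits, with a matching DNA standard added at PCR. I'll look for genera within threefold of their copy-adjusted shares. Should every kit manage that on one mock and badly warp the other in the same direction, I'll write up both, but only the recovered one will count towards my recommendation.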